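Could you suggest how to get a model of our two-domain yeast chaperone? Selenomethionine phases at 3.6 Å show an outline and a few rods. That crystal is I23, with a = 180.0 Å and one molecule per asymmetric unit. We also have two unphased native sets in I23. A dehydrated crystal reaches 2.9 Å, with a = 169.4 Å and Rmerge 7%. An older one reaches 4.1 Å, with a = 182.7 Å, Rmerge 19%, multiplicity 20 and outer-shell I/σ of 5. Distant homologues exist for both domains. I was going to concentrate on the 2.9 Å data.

Your dehydrated crystal has a cell edge 5.9% shorter than the phased one, so it has lost about 17% of its volume. Shrinkage that large can twist domains against each other. Averaging between crystals needs matching density inside the mask and a nearly correct operator, and no single rigid operator can superimpose a bent molecule on an unbent one. Average first with the 4.1 Å crystal, which differs by only 1.5%.

1. Judge that set by I/σ and Rpim, since Rmerge rises with multiplicity. Rpim ≈ Rmerge/√(multiplicity − 1) = 19%/√19, or about 4.4%, which is quite usable.

2. Run density modification on the selenomethionine map, place tentative helices in the rods and build a mask around them.

3. Make the indexing consistent, as I23 allows two choices. Run DMMULTI, supplying only amplitudes and sigmas for the partner. Start with the molecule in the same orientation and position relative to the symmetry axes, and let that operator refine.

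4. Look for better connectivity and new secondary structure. Aim to recognise the folds, assign the domains and dock your homologues roughly. Side chains are unlikely, and one domain may stay poor.

5. Cut out each domain's averaged density and use the pieces as separate molecular-replacement models against the 2.9 Å data. Each domain can then find its own position, free of the errors in crude coordinates. If one searches poorly, suspect a hinge within it.

6. Check borderline hits geometrically. A top solution with a Z-score near 6 can be right if it adjoins the confidently placed domain.

7. Calculate phases from the combined solutions. Build fully only if both domains become interpretable, and confirm with Rfree.

The evidence for this order is thin, and the percentages are not thresholds. You can check it by averaging with each partner separately and comparing the maps.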